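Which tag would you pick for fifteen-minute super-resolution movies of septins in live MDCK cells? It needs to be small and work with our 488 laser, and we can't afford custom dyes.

I'd pick UnaG. It's about 15 kDa, roughly half the size of GFP, excites well at 488 nm and uses bilirubin, which is cheap. Light switches it off by oxidising the bound bilirubin, and fresh ligand restores it, giving you renewable blinking for localisation microscopy. Use it with an oxygen scavenger, which gives more photons per blink and limits light damage, making fifteen minutes realistic.

1. Fuse it to SEPT2 or SEPT6 through a flexible linker, copying the orientation of a working GFP fusion. Use a low-expressing stable line or knock-in, since excess septin forms artificial bundles, and compare the pattern with antibody staining in untagged cells.
2. Grow the cells on #1.5 glass and start with basal septins in subconfluent cultures, where TIRF keeps the background low. Apical structures in a polarised monolayer will be much harder.
3. Image at 37 °C in DMEM without phenol red or serum, because albumin binds bilirubin. Include 2% glucose and 75 mM HEPES (pH 8), since the scavenger makes acid. Just before imaging, add 560 µg/mL glucose oxidase and 400 µg/mL catalase. Start at 0.5 µM bilirubin from a DMSO stock kept frozen and dark, lowering it if spots overlap.
4. Try about 300 W/cm² with 50 ms exposures, or 150 ms for better precision, collecting 10 to 20 second bursts once a minute with the focus lock on. Anything that moves appreciably during a burst will blur, and you can record continuously if the cells cope.
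5. Restore growth medium and check that the cells and their septins still resemble those in an unilluminated field. MDCK tolerance of this buffer is uncertain, so also compare movement with cells in normal medium.

If roughly 100 to 120 nm resolution is enough and you have access to SIM, I'd use that with mStayGold or mNeonGreen instead. Both are GFP-sized, but you'll get faster frames with much less light, so this is also my fallback if the cells suffer. If size is strict, FAST is about 14 kDa and works at 488 nm with an off-the-shelf fluorogen, although it is dimmer.

Before cloning, ask whether your microscope can deliver that intensity at the sample, as this may settle the choice for you.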